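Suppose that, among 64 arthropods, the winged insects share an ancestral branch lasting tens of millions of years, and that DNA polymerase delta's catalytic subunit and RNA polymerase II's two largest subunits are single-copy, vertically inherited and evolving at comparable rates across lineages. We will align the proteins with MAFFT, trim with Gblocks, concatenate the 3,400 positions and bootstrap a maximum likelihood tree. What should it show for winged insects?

The tree should show the winged insects as a single clade, Pterygota, most likely with high bootstrap support.

Because the three genes are single-copy and vertically inherited, they should track the species history. An ancestral branch lasting tens of millions of years is also far longer than ancestral polymorphisms normally persist, so all three should agree on this grouping.

One might wonder whether such conserved proteins, once trimmed, change enough to record that branch. As a rough estimate, take 0.0002 to 0.0005 substitutions per site per million years. Over 30 million years, 3,400 positions would accumulate about 20 to 50 substitutions in the common ancestor of winged insects. Some will have been overwritten since, but at these slow rates many should survive, and even a handful of uncontradicted shared changes can give strong bootstrap support. Comparable rates across lineages also leave little reason for any winged species to be drawn towards the outgroups by long-branch attraction.

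The mayflies, dragonflies and neopterans in the sample should therefore all descend from one node, with silverfish and bristletails, if included, falling outside it. Splits within the clade that happened in quick succession, such as the order in which mayflies, dragonflies and neopterans diverged, may receive weaker support. That would not weaken the branch uniting them, and the result would be consistent with a single origin of insect wings.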